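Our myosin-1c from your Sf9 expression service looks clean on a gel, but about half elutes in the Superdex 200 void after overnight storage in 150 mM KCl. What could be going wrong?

My best bet is that the lever arm is short of calmodulin. Myo1c has three IQ motifs, and calmodulin lost during purification exposes sticky helices that aggregate while the heavy chain still looks clean. Add 5 to 10 µM calmodulin, keeping it in excess over IQ sites, and include 1 mM EGTA, since calcium promotes its release.

Next likeliest is marginal solubility, particularly if your construct includes the basic, lipid-binding tail. Try 300 mM KCl and keep the protein below about 1 mg/mL. Oxidation or an unstable motor domain comes third, so use fresh 1 mM DTT, 2 mM magnesium chloride and 0.1 to 1 mM ATP at pH 7.5.

To tell these apart, run equal heavy chain loads from the void and monomer peaks on a 4 to 20% gel, with and without reductant. Less calmodulin in the void points to bare IQ motifs, while large species that disappear on reduction indicate disulfides. Then hold fresh monomer overnight in your current buffer, with each fix separately, and with all three, and repeat the column.

Existing aggregates are unlikely to recover. If storage remains troublesome, flash freeze small aliquots of fresh monomer with calmodulin and 10% glycerol, then spin at 100,000 g for 10 minutes after thawing. For any repeat preparation, specify calmodulin coexpression.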